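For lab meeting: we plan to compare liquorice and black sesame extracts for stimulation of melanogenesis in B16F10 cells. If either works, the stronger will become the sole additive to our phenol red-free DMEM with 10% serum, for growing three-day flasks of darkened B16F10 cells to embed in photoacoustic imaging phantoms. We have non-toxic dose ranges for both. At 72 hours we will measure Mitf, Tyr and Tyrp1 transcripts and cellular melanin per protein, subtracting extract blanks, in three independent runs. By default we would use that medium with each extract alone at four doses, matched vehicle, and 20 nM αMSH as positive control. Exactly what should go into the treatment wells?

The wells should reproduce the conditions in which you will use the winner, which are this medium, one additive and three days of growth. Your default does that, so the question is whether anything would stop it from revealing a useful extract.

One possibility is to add αMSH to the extract wells, as is common in B16F10 assays. That mainly serves to raise pigmentation when looking for inhibitors. Here it could hide stimulation near the ceiling, or favour an extract that only amplifies αMSH and then does little in your flasks. Extra substrate is also unnecessary, since standard DMEM contains about 0.4 mM tyrosine and supports pigmentation in these cells. Your separate αMSH wells will show whether the cells can respond in each run, and omitting phenol red does not remove anything melanin synthesis needs.

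Liquorice contains tyrosinase inhibitors such as glabridin, so your preparation might lighten the cells, possibly even while transcripts rise. That would be a valid result, and measuring melanin directly will reveal it. Likewise, an early Mitf pulse may have passed by 72 hours, but your choice rests on the pigment present at harvest. Black sesame's own colour could inflate absorbance, which your extract blanks address, with the transcripts giving supporting evidence of a cellular response. Serum might bind active compounds, but it will do the same in the flasks. Non-toxic doses and normalisation to protein limit confusion from differences in cell number, and cellular melanin is the right endpoint because the cells are what you will embed.

I see little risk of this design picking the wrong additive, so go ahead as planned. Each treatment well should contain B16F10 cells in phenol red-free DMEM with 10% serum and one extract at one of its four doses, at a constant vehicle concentration. Keep vehicle alone and 20 nM αMSH in their own control wells.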